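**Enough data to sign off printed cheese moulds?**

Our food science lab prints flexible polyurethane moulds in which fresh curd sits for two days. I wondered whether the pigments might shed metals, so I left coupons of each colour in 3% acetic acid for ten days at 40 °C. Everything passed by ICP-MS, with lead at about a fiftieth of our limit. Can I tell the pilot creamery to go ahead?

Run every colour in 50% ethanol as well, and judge each metal by the higher of its ethanol and acid results. That ethanol mixture is the usual stand-in for dairy foods, and it can pull considerably more lead or nickel from an elastomer than acid does. Lead can differ by more than a factor of a hundred, which would swallow your fiftyfold margin.

Use new replicate coupons in polypropylene tubes for the same ten days at 40 °C. Both liquids should be tested at 2 mL per cm², edges included. Process ethanol blanks alongside them, drive off the ethanol before measurement, and work out a separate quantification limit for that series.

Your first run still counts, because acid tends to be tougher for zinc and aluminium. You cannot convert it into an ethanol estimate, though, and each colour is its own formulation. Tell the creamery that dairy contact is untested for now. The match between ethanol and real dairy foods is uncertain for elastomers, so if a colour you need fails, confirm that in curd.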